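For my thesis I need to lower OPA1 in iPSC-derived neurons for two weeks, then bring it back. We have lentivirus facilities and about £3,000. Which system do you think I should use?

I'd use a lentiviral IPTG-inducible shRNA, such as the pLKO 3xLacO system. It is reversible, fits your budget and avoids doxycycline, which inhibits mitochondrial translation and could muddy an OPA1 phenotype. It also stays independent of dox-driven NGN2, if that is how you make your neurons.

- Screen four or five hairpins against regions shared by all OPA1 isoforms, and keep the best two plus a non-targeting control. Allow roughly £1,500 for constructs and homemade virus, subject to quotes, leaving the rest for antibodies and culture.
- Transduce progenitors or young neurons, since lentiviruses often silence during differentiation from iPSCs. Try an MOI of 1 to 5, and check that your line isn't already puromycin resistant.
- Titrate IPTG from 0.1 to 1 mM, replenishing it at each feed. Aim for about 70% protein loss, because severe depletion can kill neurons or deplete mtDNA and prevent recovery.
- Allow about five to seven days for protein to fall before counting your two weeks, then sample 3, 7 and 14 days after washout.
- Include uninduced wells to detect leak and continuously induced wells as age-matched comparisons for recovery. Follow long and short OPA1 forms, mitochondrial shape and cell counts, so that selective survival doesn't pass for rescue.

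Pilot the whole cycle first, as leak and incomplete recovery are the main risks. Routine half feeds leave too much inducer behind, so use several gentle exchanges and refeed with conditioned medium saved from untreated wells.

If IPTG control proves poor, use a Tet-on miR-E hairpin with the lowest effective dox dose, ideally 100 ng/ml or less, and dox-treated controls, provided your differentiation doesn't use dox. Dox might stress depleted neurons while sparing those controls, so recovery after washout could partly be relief from the drug. This may not apply to your cells, so check by adding your dose to neurons with a constitutive OPA1 hairpin. To attribute recovery to OPA1, restore a hairpin-resistant version at near-normal levels while dox continues, with empty vector and washout as comparisons.

Trimethoprim-stabilised CRISPRi is attractive if you can borrow an established line, though recovery needs checking. A dTAG knock-in is faster acting for many proteins, but I'd avoid it here because mature OPA1 sits inside mitochondria, out of reach of the cytosolic degradation machinery.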